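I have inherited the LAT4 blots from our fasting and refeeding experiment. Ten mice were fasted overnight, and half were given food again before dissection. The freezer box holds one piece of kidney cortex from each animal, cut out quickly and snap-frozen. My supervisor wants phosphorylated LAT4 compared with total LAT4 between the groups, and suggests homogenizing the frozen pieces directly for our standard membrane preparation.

Intestinal scrapings contain mucus and digestive proteases, which probably explains why LAT4 degrades in them and why gut samples need washing and cold EDTA release of villi first. My samples are kidney, so they never touched gut contents, and quick freezing was the right harvest. I will follow my supervisor's suggestion and homogenize them in ice-cold buffer with protease and phosphatase inhibitors. Then I will pellet the membranes, blot equal protein amounts, and divide each animal's actin-normalized phospho-LAT4 signal by its actin-normalized total LAT4 signal.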